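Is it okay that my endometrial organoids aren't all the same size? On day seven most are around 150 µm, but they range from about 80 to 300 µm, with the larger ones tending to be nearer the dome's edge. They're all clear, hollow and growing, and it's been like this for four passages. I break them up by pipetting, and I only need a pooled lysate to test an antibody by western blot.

Yes, that's fine. A range of 80 to 300 µm on day seven is normal for endometrial organoids, and clear, hollow growth that has stayed consistent over four passages is what you want to see. Pipetting produces fragments of different sizes, and those near the edge have better access to nutrients and growth factors. A pooled lysate averages this out, so there's no need to sort them or change your passaging.

For the blot, pool about four to six well-filled domes, as hollow organoids contain less protein than their size suggests. The step that matters most is removing the matrix, which inflates the protein assay and can add background bands. Leave them in cold Cell Recovery Solution for 30–60 minutes on ice, then wash two or three times in cold PBS, spinning at 300 × g for five minutes. Precoating tips and tubes with BSA reduces sticking, but keep BSA out of the washes.

Lyse the pellet in 50–100 µL of RIPA with protease inhibitors for 30 minutes on ice, adding phosphatase inhibitors if it's a phospho-specific antibody. Clear at about 14,000 × g for ten minutes and load around 20 µg per lane. Run a lysate known to express your target alongside, so that a blank lane tells you whether the antibody or the sample is responsible.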